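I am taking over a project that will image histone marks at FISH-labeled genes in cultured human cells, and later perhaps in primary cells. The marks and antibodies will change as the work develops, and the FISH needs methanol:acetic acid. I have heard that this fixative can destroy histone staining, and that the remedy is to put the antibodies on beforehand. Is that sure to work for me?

It is not guaranteed, but it is the right starting point. In U2OS cells, the 1:1 mixture takes away most γH2AX foci when it comes first, in all likelihood by dissolving histones out. Cells fixed in methanol and stained beforehand keep roughly their usual counts without a crosslinker, although contrast and colocalization suffer after damage. That order also preserves the nuclear H2B pattern in HEK293T cells.

For other marks or primary cells, I am taking a cheap precaution that may or may not suffice. Laboratories also disagree in their results, so each antibody needs three coverslips of its own: methanol only, acid before staining, and acid afterward. I will compare pattern, counts and contrast, and look again after FISH. If both orders fail, a replacement antibody or gentle crosslinking of the finished stain is worth an attempt, with the FISH signal verified afterward.

My default will be 5 minutes in methanol at −20°C, blocking, both antibodies, and then 20 minutes in cold acid mixture. I will commit primary cells only after that passes.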